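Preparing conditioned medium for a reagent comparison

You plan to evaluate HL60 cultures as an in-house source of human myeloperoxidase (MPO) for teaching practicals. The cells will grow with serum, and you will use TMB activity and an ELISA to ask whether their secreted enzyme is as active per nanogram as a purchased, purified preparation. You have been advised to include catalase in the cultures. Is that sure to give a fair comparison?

Yes, provided enough is present throughout growth. For HL60 cells in serum-containing medium, catalase prevents almost all of the activity loss that otherwise follows secretion.

Without it, hydrogen peroxide in the medium irreversibly inactivates MPO, even with serum present. The ELISA still detects the damaged protein, so activity per nanogram makes the cells look like a poorer source than they are. Adding catalase only at harvest cannot recover what was lost in the incubator.

Use the following procedure.

1. Grow all cultures in the comparison with catalase for 48 hours. The exact requirement is uncertain, so begin with 0.5 µM.
2. Supply fresh catalase-containing medium after 24 hours. Continuous protection during these two days matters more than any later step.
3. Collect the medium and add 50 nM catalase as a precaution.
4. Capture the MPO on high-binding plates coated with polyclonal anti-MPO antibody at 2 µg/mL, then wash. Do not assay the medium directly, because its catalase would consume the peroxide that drives the color reaction.
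5. Develop the washed wells with TMB for 30–45 minutes.
6. Measure total MPO by ELISA in separate wells. Bench experience is that the activity reaction can destroy antigen.
7. Calibrate both assays against purified MPO, and divide activity by antigen to obtain specific activity.

If the result remains well below that of the purified preparation, confirm that your catalase is active and increase the dose before blaming the cells. To look for assay interference, run catalase-containing medium alone and with a spike of purified MPO. The first reveals background, and the second reveals catalase carried through the washes.

Judge the cells as a reagent source from the protected cultures, and keep catalase in the medium for every batch you compare.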